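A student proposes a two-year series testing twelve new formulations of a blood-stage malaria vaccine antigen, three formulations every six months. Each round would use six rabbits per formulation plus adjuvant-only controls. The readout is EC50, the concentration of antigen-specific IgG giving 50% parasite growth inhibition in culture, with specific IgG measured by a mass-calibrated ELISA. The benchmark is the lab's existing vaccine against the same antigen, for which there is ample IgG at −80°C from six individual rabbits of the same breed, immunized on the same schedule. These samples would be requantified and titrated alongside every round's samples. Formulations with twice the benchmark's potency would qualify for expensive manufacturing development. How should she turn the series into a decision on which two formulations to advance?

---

Each potency ratio begins with two groups of rabbits. Their IgG is collected, quantified and titrated, and the benchmark EC50 is divided by the candidate EC50. Across four rounds, 72 candidate rabbits pass through this process, while the denominator of the comparison always comes from the same six benchmark animals.

Storage damage is an unlikely problem, since aliquoted IgG generally keeps well at −80°C. Drift in the parasite culture or ELISA is largely handled by measuring the benchmark alongside each round. Differences in antibody quantity are accounted for by expressing EC50 per mass of specific IgG, and adjuvant-only controls reveal nonspecific inhibition.

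What survives every remeasurement is the individuality of those six rabbits. If they happened to make unusually weak antibody, all twelve formulations look better, and the error repeats so faithfully that it resembles reproducibility. For illustration, a twofold standard deviation between rabbits would leave a six-animal geometric mean uncertain by roughly 1.8-fold in either direction. That is almost the entire qualifying margin. The actual spread may be smaller, but further titrations cannot add animals. This shared error leaves the ranking intact while potentially changing whether anything deserves development. The frozen samples also cannot register differences between later rabbit cohorts, which could disturb the ranking itself.

The last step adds another distortion. Choosing the best two of twelve noisy estimates favors lucky groups, so their apparent advantage will probably shrink on repetition.

The series should therefore include six newly immunized benchmark rabbits in every round, randomized alongside the candidates, with the frozen IgG retained as an assay bridge. This supplies 24 independent, concurrent comparators. Log EC50 should be analyzed with one value per rabbit and a term for round. The leading three formulations should then face the benchmark in one fresh immunization, sized from the observed variation between animals.

The two best in that confirmation should advance, provided their estimated potency is at least doubled and their intervals clearly exclude equality. There is good reason for confidence in this design, including when its answer is that only one formulation, or none, merits manufacturing.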